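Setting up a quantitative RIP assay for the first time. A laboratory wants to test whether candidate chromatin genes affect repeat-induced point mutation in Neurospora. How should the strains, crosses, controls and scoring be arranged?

Put one defined repeat at a fixed locus in every background, and count mutations by sequencing progeny. A good starting reporter is a closely spaced direct repeat of about 800 bp targeted to csr-1, where integration confers cyclosporin resistance. Use verified Oak Ridge homokaryons with each deletion in both mating types, and cross out any mus-51 or mus-52 mutation. Check the rid sequence and RIP activity before using any other background, since Mauriceville (FGSC 2225) is largely RIP-deficient and could mimic a candidate's effect.

For each candidate, compare wild type, deletion in the reporter parent, deletion in its partner and deletion in both, because one good copy may complement. Include homozygous rid and rid dim-2 crosses, the latter as the negative control. Heterochromatin factors act largely through DIM-2, whose mutations favour the DNA adjoining repeats, so sequence the spacer and flanks too.

Run at least three independent crosses per combination on synthetic crossing medium at 25 °C. Collect spores at a fixed age, since late ones show more RIP, and sequence 24 to 30 reporter carriers per cross without selecting for inactivation. Report the fraction mutated and the C-to-T and G-to-A changes per spore, treating the cross as the replicate.

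Pilot the wild type first and shorten the repeat if it saturates. Record fertility and germination, because some chromatin mutants are barren when homozygous and can only be tested heterozygously, usually as the male. For many candidates, prescreen by scoring inactivation of a duplicated visible marker.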